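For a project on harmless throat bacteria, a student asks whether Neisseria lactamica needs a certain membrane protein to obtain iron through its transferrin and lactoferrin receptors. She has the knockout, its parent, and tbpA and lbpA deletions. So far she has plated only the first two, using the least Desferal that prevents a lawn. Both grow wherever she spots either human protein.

**1. Can she conclude that the receptors work without the membrane protein?**

She cannot yet, because she has not shown that the patches depend on receptors. Iron probably escapes from transferrin and can reach other transporters even when the surrounding agar supports nothing. That would conceal a real requirement.

**2. How should she choose her conditions?**

She should increase Desferal stepwise, comparing the parent with the tbpA deletion on transferrin and the lbpA deletion on lactoferrin. Usable plates show a strong parent patch and none from the matching deletion. Each protein needs a separate range because lactoferrin retains iron better. Values from another species may not apply, so she must find her own and test the knockout at both limits, keeping the deletions in each run.

**3. Suppose it grows weakly at the lower limit and fails at the upper one. Is the protein part of a receptor?**

That does not follow. Growth where the receptor deletion fails suggests an indirect contribution that becomes critical under severe iron restriction. Complementation and double mutants would test this.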